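Dear student,

A fixed malaria parasite glows when stained with QUMA-1. In human cells this dye picks out four-stranded RNA, yet an enzyme that destroys DNA removes much of the parasite's glow. Anyone trusting the dye's reputation would overestimate the RNA. Selectivity belongs to the circumstances in which it was tested, which brings me to your proposal.

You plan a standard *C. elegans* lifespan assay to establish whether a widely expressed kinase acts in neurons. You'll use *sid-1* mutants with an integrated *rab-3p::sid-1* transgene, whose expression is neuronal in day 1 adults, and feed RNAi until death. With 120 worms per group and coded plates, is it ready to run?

Your promoter corresponds to the dye, and growing old corresponds to changing species. If further cells become responsive, their share of the effect will be booked to neurons, just as DNA's glow is booked to RNA.

The analogy can't name those cells, but we know that *rab-3* transgenes can switch on in the intestine near adult day 5, and that a *rab-3p::sid-1* strain responds to gut RNAi. Most of your assay could involve both tissues.

So add two things first. Image a promoter reporter on days 1, 5 and 10 beside age-matched nontransgenic worms, since old guts autofluoresce. Then, because imaging can miss functional leakage, measure fluorescent reporter silencing inside and outside neurons in your own aged strain. Claim a neuronal effect only if silencing stays confined across the ages you study.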